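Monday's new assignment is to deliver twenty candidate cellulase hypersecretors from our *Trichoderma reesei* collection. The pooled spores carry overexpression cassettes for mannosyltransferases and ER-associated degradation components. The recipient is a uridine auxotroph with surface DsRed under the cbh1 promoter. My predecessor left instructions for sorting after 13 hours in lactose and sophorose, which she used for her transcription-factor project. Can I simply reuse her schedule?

Her regulators could act as soon as induction began. My genes probably matter only once the secretory pathway is busy, so at 13 hours a winner might resemble the parent. I need older mycelium, converted to protoplasts to fit the nozzle. Losing the wall sounds fatal for surface DsRed, but enough signal remains.

I'll give pool and parent 24 hours in 2% glucose minimal medium at 28 °C, then transfer one-tenth volume to 2% microcrystalline cellulose medium for 72 hours at 160 rpm. Digestion takes 10 mg/mL lysing enzymes plus 1 mg/mL cellulase at 30 °C, with 1 M sorbitol. After filtering, I'll sort sixty cells from beyond the parent's range at low pressure, expecting about a third to regenerate in sorbitol-stabilized glucose medium. Overlapping profiles would send me to a later harvest.

Neither the timing rationale nor the link between brightness and secretion is settled. I'll therefore check day-five endoglucanase per unit of mycelial protein against a marker-matched parent and some random picks.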